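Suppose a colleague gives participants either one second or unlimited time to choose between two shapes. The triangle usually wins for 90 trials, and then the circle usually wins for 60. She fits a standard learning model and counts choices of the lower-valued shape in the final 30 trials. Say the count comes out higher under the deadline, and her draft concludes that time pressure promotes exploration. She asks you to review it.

The conclusion outruns the measure. After the fitted values cross, any triangle choice is counted, including one made from habit. In a basal ganglia model, greater habit influence inflates this count even dozens of trials on, and something similar might happen in hurried people.

She should set the deadline effect on the plateau before the reversal beside the late effect. She should also simulate more habitual, more random and slower-learning participants and analyse them identically. If her analysis cannot separate them, the draft should say "lower-value choice rate" and offer those explanations together with exploration.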